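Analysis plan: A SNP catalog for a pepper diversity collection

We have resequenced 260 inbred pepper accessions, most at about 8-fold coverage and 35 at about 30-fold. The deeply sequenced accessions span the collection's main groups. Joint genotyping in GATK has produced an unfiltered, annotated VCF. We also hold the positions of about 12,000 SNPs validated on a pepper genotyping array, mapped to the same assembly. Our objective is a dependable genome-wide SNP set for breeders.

We will use variant quality score recalibration (VQSR), trusting only array markers that are well called in our own data. Array validation establishes that a SNP exists, but our reads there may still be mismapped or strand-biased. Using the entire list would teach the model to accept such defects. A 99.9% tranche would also lower its cutoff to keep nearly all those markers, admitting many likely false SNPs. Extra clean training sites would not lift that requirement.

1. We will extract the array positions, with annotations, from the raw VCF.
2. We will exclude markers with QD < 2, FS > 60, MQ < 40 or SOR > 3, confirm that these thresholds suit our distributions, and report how many remain.
3. VariantRecalibrator will receive only the retained markers as both training and truth. Their prior will be 13, from Q = −10 log10(1 − p) with p = 0.95.
4. We will model the unfiltered callset using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
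5. We will run ApplyVQSR at 99.9% sensitivity.

For validation, we will also produce a hard-filtered callset and one recalibrated with the entire marker list, holding the prior constant. SNPs common to all three will be set aside because they conceal differences. The 35 deep accessions will supply a benchmark of hard-filtered SNPs with no missing calls, a minor allele count of at least two and heterozygosity of at most 20%.

We will compare each method's remaining SNPs with this benchmark by principal component clustering and linkage disequilibrium decay. Blurred groups or faster decay will suggest false positives and prompt a stricter tranche. Support for marker cleaning is limited and indirect, and our benchmark is itself hard-filtered, so agreement will not constitute proof. If too few markers survive, or the accessions prove extremely divergent, we will use hard filtering.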